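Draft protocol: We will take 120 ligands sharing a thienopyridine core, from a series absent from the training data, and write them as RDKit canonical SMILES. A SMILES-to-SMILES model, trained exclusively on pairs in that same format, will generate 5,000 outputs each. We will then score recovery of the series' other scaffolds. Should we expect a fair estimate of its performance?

Comments: Memorised answers are no concern, since the series was excluded from training.

The strings will often lead with a region that you want varied. In models trained on randomised, aligned pairs, early atoms probably get copied while later ones get edited, so a leading substituent depresses recall and putting the core first helps.

That remedy depends on the model having learned to read arbitrary atom orders. Yours has seen only canonical strings, and reordering them can actually lower its recall. Expect a fair estimate for this series with the inputs you propose.

1. Write the canonical SMILES as drafted.
2. Generate 5,000 outputs per ligand and extract Bemis–Murcko scaffolds.
3. Calculate the fraction of known scaffolds recovered, leaving the input's own out of both counts, and average over inputs.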